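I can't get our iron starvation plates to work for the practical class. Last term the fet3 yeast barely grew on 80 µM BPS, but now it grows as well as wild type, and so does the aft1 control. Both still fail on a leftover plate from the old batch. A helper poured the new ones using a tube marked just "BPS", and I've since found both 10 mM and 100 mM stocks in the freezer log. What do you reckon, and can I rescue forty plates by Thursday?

My bet is that the helper used the 10 mM stock at the volume meant for 100 mM, giving you 8 µM BPS. That is too little to starve either mutant, and the old plate shows your strains are fine. You can very probably rescue the batch by Thursday.

To check, put a drop of fresh ferrous ammonium sulfate, about 10 mM, on a new plate and on a clear patch of the old one. BPS turns red with ferrous iron, so a much fainter spot on the new plate means too little chelator. Similar colours would point to extra iron from a different medium, agar or water, in which case I'd repour with last term's ingredients.

Assuming 25 mL per plate, each needs another 18 µL of 100 mM BPS. Use a clearly identified stock or make it fresh. For the whole batch, dilute 0.9 mL to 10 mL with water, filter sterilise, and spread 200 µL per plate right to the edges, ideally with glass beads. Let them dry, then leave them in the dark at room temperature for 24 hours so it diffuses through. Weigh a plate against an empty dish first, and scale the dose if they hold much more or less than 25 g.

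If you have three days, treat two plates today, spot wild type, fet3 and aft1 tomorrow morning, and read them after about two days at 30°C. Use dilute suspensions, around OD 0.1 with tenfold steps, because heavy inocula carry enough iron to hide the phenotype. Treat the rest as soon as the colour test confirms the shortfall.

If you have the ingredients and a free afternoon, repouring is the surest fallback. Forty plates take one litre, with 0.8 mL of 100 mM BPS added once the agar cools to about 55°C. Photograph the old plate before testing it so the class has a result to see, and bin the mystery tube.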